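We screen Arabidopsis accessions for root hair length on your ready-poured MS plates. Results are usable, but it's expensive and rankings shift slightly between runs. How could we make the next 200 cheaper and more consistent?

Pour your own plates from one lot each of MS powder and agar, and replicate accessions across runs. Pouring saves the money, while replication does most to steady the rankings.

1. Use half strength MS, 0.5 g/L MES and 1% agar at pH 5.7, keeping your current sucrose level. Pour a fixed volume, such as 40 ml per 12 cm square plate, and standardise drying time. Buy enough agar for the whole screen, because its impurities affect hairs.
2. First compare about eight accessions spanning your range on bought and homemade plates, to check that old and new results can be linked.
3. Use seed from parents grown together where possible, stratify for three days and grow vertically at 22°C with the same tape and lighting throughout.
4. Grow about six seedlings per accession in each of three runs, with three accessions plus Col-0 per plate, randomising partners and shelf positions. That takes about 200 plates.
5. Photograph five days after germination and measure 15 to 20 mature hairs per root in a consistent zone. Average by root, then fit a mixed model including run and plate.

Close neighbours will still swap ranks through sampling noise, so retest the top and bottom tenth. If labour costs more than plates, order a single lot of ready-poured ones and use the same shared layout.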